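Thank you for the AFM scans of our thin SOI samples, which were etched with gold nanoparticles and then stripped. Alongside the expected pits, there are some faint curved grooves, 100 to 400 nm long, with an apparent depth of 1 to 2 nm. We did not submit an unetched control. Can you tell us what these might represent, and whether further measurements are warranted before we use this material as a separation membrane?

The grooves are most likely shallow tracks left by gold particles moving sideways during etching. Without a control, we cannot exclude existing polishing marks or residue that mimics grooves.

A brief follow-up is warranted, because the AFM tip may not reach the bottom of a narrow groove, so 1 to 2 nm could understate the depth. Please send an unetched piece of the same wafer and, ideally, one etched without gold. We suggest comparing these using a sharp tip at two scan angles.

For separation, the deciding test is whether a suspended membrane passes a small dye while retaining your target. If it does and survives your working pressure, the grooves are unlikely to matter. If the target leaks despite a sound seal, check for penetrating slits by TEM. Excess peroxide promotes these in very thin SOI by sustaining sideways etching, so if you find them, try about 20 mM peroxide while keeping the HF concentrated.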